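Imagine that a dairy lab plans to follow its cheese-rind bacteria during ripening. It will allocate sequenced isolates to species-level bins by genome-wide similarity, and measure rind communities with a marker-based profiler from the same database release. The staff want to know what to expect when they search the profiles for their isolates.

**1. Will each isolate appear under its allocated bin?**

It may not. In human gut collections, whole bins can consistently surface under other labels despite matched releases. That evidence is slight, so for cheese this remains a risk.

**2. How can the staff find out?**

They should simulate reads from several members of all bins, plus isolates missing the similarity cutoff, and profile each exactly as they would a rind.

**3. Which labels should they follow?**

Unchecked labels risk false absences. Although better ripening curves aren't guaranteed, they should follow the profiler's for consistently disagreeing bins and unallocated isolates.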